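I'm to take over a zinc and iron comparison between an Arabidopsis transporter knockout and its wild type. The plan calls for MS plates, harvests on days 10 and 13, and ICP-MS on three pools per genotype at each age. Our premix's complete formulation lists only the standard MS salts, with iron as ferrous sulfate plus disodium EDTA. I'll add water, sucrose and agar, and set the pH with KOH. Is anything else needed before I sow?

The medium would need more thought if it contained citrate or if the supplier kept the ingredients private. Citrate reduces iron in 10-day Arabidopsis seedlings and can make a mutant's zinc shortfall visible when it otherwise wouldn't be at that age. But I have the whole ingredient list, the iron comes as sulfate with EDTA, and nothing in the powder or my additions supplies citrate. The premix stays, and there is no call for extra media.

That leaves the routine work. I'll adjust to pH 5.7 and sow enough for about 200 seedlings per pool on day 10 and about 100 on day 13. Each pool gets four rinses in distilled water and three days at 75°C before weighing and analysis.

I'll compare knockout with wild type separately at each harvest, keeping metal per dry weight apart from total metal per plate. If a difference turns up only on day 13, I'll report it with that age. I can pour the plates from our powder as planned.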